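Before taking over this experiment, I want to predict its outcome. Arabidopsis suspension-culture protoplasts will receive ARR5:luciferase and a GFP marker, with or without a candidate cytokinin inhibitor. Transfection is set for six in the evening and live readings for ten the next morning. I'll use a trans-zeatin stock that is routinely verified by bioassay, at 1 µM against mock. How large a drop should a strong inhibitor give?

Stale hormone is the first thing anyone would suspect, but this stock is checked.

The sixteen-hour head start matters more. When a measured product gathers before stimulation, blocking the stimulus leaves that earlier contribution untouched, so even complete inhibition can look trivial.

I expect high basal light and very little induction, probably because of luciferase left from the night. Any drop in the hormone response may vanish into scatter, and I could mistake a strong inhibitor for an inactive protein.

I'll move transfection to the morning and start reading six hours later. Even then, reporter alone may give me under ten percent extra light to inhibit, so I'll add a B-type regulator: 1 µg ARR2 plasmid per 3 µg reporter. Hormone goes in at hour seven, and recording ends at seventeen. With the hormone-specific area enlarged roughly seven- to thirtyfold, a strong inhibitor should clearly reduce the zeatin-minus-mock difference.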